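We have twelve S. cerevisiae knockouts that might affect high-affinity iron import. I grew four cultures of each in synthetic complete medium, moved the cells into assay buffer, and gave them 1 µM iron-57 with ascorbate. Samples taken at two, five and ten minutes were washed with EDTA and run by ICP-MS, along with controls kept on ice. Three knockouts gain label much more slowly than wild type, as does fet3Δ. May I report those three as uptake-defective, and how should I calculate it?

Yes, provided the differences hold across your replicates. Iron measurements can hide a defect when they describe the total accumulated during growth in sufficient medium. In that case, mutants may look normal apart from raised molybdenum, although the evidence for this is thin and needs checking with known mutants. One would then screen for high Mo, low Fe or low Cu, and weigh iron or copper shortage against mitochondrial damage.

Your short isotope pulse measures entry directly. A cell's ability to maintain its total iron over hours cannot conceal slow import over minutes, so the standard analysis applies.

Correct iron-57 for its natural abundance in the existing cellular iron, subtract the matching ice control, and divide by cell number. Fit a slope against time for each culture, checking that accumulation is linear. Compare mutant slopes with wild type using Dunnett's test, with cultures as the replicates, and report relative rates with confidence intervals. Include fet3Δ as the benchmark for lost high-affinity transport, and complement your three knockouts to tie each defect to its gene.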